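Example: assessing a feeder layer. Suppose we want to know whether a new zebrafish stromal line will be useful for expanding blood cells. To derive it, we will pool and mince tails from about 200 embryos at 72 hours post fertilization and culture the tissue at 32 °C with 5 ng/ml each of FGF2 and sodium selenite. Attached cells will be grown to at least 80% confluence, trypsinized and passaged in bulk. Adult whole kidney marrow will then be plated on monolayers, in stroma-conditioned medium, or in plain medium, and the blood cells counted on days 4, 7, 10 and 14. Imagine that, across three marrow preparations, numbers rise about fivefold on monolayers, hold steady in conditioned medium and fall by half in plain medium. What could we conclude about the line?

Let's imagine that the line later disappoints us, even though all three arms behaved well, and trace back what we could have missed.

We might have counted cells from the feeder itself, since neither control contains a monolayer and embryonic tails contain blood-forming tissue. But those cells would have to supply about four times the marrow input to mimic the whole rise. Passaging depletes blood cells, and detached stroma looks different from them, so this is unlikely in an established line. A feeder-only well would confirm that.

We might instead have tested a mixture that later changes. We pooled about 200 embryos and passaged in bulk, so the supportive cells could be a subset that faster growers eventually displace. Our three marrow preparations test variation in marrow, but say nothing about stability of the feeder. Drift is plausible over prolonged culture, although nothing here suggests it has occurred, and it would not undo the result at the passages tested.

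We can therefore conclude that this stromal population supports about fivefold net expansion of marrow blood cells over two weeks and is a useful feeder at those passages. Conditioned medium maintains numbers, which suggests that soluble factors contribute. The extra benefit of the monolayer could come from contact, matrix or a continuous supply of unstable factors. We should freeze a bank near the tested passage and recheck later passages, and we would need lineage assays and transplantation before claiming multilineage or stem cell expansion.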